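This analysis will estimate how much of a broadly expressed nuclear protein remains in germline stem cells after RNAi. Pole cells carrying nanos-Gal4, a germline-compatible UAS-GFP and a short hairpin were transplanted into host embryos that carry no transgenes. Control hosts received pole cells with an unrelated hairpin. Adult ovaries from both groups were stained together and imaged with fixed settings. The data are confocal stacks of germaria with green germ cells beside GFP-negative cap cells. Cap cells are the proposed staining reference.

A quick comparison of raw intensities would confuse differences in staining and imaging depth with protein loss, so we will normalize within each germarium.

A GFP-negative reference becomes unsafe when its cells carry the driver and hairpin, because weak or earlier Gal4 activity can deplete them unseen. This happens to cap cells with c587. Our cap cells come from the host and carry neither construct, so we will use them as proposed.

An analyst blind to group will identify GFP-positive stem cells by their contact with cap cells and outline the nuclei of both cell types. Damaged or saturated samples will be excluded. After background subtraction, mean stem cell intensity will be divided by mean cap cell intensity in the same germarium. These ratios will be averaged within each host.

The fraction remaining will be the mean ratio for knockdown hosts divided by the mean ratio for control hosts. We will report a confidence interval with hosts as the independent units, and attribute the depletion to RNAi in the donor germline.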